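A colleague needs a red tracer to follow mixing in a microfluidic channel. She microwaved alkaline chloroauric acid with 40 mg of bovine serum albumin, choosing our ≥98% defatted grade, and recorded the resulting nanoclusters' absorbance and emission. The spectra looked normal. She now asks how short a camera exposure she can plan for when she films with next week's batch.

Brighten the tracer before fixing the exposure. Her albumin's purity is right, but defatting removes fatty acids that help the clusters emit. She should add six palmitic acid molecules per protein, or 62 µL of a 15 mg/mL ethanol solution, before or immediately after the next synthesis. Quantum yield should rise by roughly a quarter. Lots may differ, so she should confirm this against an equally aged, ethanol-only control and then set the exposure. If she prefers no additive, ≥98% albumin that has not been defatted offers a smaller gain.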